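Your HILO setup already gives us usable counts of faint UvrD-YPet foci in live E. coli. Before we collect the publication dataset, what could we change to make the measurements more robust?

I'd keep the optics and concentrate on showing that the counts reflect bound UvrD and don't depend on the day, the illumination or the detection threshold. In order of priority:

1. Add a strain expressing YPet alone from uvrD's transcription and translation signals, checking for similar brightness and growth. Free fluorescent protein can give apparently immobile foci at fork-like positions even when untagged cells are blank. This varies between labs, so measure it on your setup. Score stable and transient foci separately, and infer binding only from a reproducible excess over this control. To claim fork association, also show that the excess disappears in non-replicating cells, such as washed stationary-phase cells kept in salts.

2. Image that control and the untagged parent, grown alongside, in every session. Choose a threshold giving few autofluorescence and noise spots in the parent, say under 0.05 per cell, fix it before comparing conditions, and confirm that your conclusions survive moving it by about 20%.

3. Make illumination reproducible. Record laser power at the objective, beam angle and camera settings, and check a bead slide each day. Use only the evenly lit center of the field, because flat-field correction can't recover foci lost in dim regions.

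4. Standardize exposure and bleaching. Focus in transmitted light at mid-cell depth, use fresh fields, and count from the same initial frames. Keep exposure time fixed, since it affects whether moving UvrD blurs out or registers as a focus.

5. Control the physiology. Use the same minimal medium, temperature and harvest density, around OD600 0.1 to 0.2, and limit time on the pad to about 20 minutes.

6. Collect at least three independent cultures on different days, with a few hundred cells each and conditions interleaved. Analyze them blind or automatically, and run statistics on culture means. Report cell length and focus intensity alongside counts.

7. Validate the fusion, if you haven't already, with a western for full-length protein and UV sensitivity and rifampicin-resistance frequency compared with wild type and a uvrD deletion. YPet can dimerize weakly, so confirm the key result with mYPet if yours is the original version.

8. Estimate what you miss by adding simulated spots to real cell images and measuring recovery. This matters most if a treatment raises diffuse signal, as SOS induction of uvrD can. Find your detection limit with tagged replisome subunits of known stoichiometry, such as DnaX and HolA.

Run one pilot day, including YPet alone, through the entire analysis, then freeze the protocol. Save a full bleaching series for some fields too, so you can estimate molecules per focus later without reimaging.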